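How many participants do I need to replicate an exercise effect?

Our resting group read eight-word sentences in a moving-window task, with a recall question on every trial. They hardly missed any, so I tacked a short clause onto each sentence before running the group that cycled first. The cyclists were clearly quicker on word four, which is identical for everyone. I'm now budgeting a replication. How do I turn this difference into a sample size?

Best answer: Most people would feed that difference into a power calculator, but yours could leave the replication badly underpowered. Longer sentences can shorten reading times on identical words by roughly 25%, even when the addition comes later and recall gets harder. Your clause could account for the whole apparent benefit.

A length covariate cannot help, since only cyclists got the clause. Randomize new volunteers to rest or cycling, give everyone the same sentences and questions, and power for the smallest exercise effect worth finding. Use your existing data only for rough variance estimates.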